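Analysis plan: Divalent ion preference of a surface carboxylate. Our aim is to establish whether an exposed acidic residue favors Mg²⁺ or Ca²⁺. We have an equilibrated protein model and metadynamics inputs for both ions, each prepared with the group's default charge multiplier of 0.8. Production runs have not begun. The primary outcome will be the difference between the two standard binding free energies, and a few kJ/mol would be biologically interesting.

We will fit a separate charge factor for each ion against acetate before comparing them in the protein. The default can leave calcium too weakly bound, so magnesium could lead by about 3 kJ/mol through model error alone.

Trial factors will be 0.80 for Mg²⁺ and 0.85 for Ca²⁺, applied to ion and partner in neutral boxes. We will revise them until acetate's standard binding free energies fall within measured ranges. Only a preference clearly exceeding acetate's will count as site selectivity. Small differences will remain unresolved, as 0.85 lacks validation against protein affinities.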